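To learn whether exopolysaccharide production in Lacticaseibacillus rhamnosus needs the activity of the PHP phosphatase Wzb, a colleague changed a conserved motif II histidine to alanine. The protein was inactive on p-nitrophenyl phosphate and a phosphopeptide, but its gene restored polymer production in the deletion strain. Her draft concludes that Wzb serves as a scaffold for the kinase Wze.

The altered histidine is a predicted metal ligand, and Wze was never offered as substrate. Such a mutant can lose activity on artificial substrates while still stripping its kinase like wild type over a long incubation. This behavior is thinly documented, but it would explain her rescue.

She should incubate phosphorylated Wze with buffer, wild type, her mutant, and a motif III catalytic arginine mutant, then compare phosphotyrosine per total Wze by immunoblot. Scaffolding gains support only if a mutant indistinguishable from buffer restores polymer while leaving cellular Wze hyperphosphorylated.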